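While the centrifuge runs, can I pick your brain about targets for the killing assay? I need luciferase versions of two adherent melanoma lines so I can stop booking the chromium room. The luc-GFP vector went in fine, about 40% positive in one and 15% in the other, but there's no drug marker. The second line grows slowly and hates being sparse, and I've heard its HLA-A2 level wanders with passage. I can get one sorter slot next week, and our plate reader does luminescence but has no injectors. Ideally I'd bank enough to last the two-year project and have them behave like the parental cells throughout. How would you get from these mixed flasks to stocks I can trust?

I'd bulk sort both lines, since clones often differ from the parent and your slow line would struggle. Expand now, then collect at least 200,000 GFP-positive cells each through a 100 µm nozzle, skipping the very brightest. Don't select on HLA-A2. Plate densely, with half conditioned medium for the slow line, and freeze unsorted backups.

After expansion, look for over 95% GFP, re-sorting if needed. Compare HLA-A2, antigen and growth with the parentals, check mycoplasma and STR identity, and run one killing assay alongside chromium.

Bank about 10 master and 30 working vials each. Thaw afresh every six to eight weeks, checking GFP and HLA-A2 on assay days.

You don't need injectors. Add 150 µg/ml D-luciferin in white plates, read after ten minutes, and confirm that signal tracks cell number.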